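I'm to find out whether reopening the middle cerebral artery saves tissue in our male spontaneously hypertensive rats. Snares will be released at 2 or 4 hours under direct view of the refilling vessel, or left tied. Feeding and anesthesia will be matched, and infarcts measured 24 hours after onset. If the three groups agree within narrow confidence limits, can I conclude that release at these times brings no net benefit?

Matching volumes might suggest that the artery never reopened, but I'll have watched it refill.

I'm using an unreversed insult as my benchmark, and that can mislead when reversal comes late enough to do harm of its own. In these rats, release at 6 hours can give about 1.5 times the permanent volume. Findings vary among labs, so a claim about that delay would need its own check.

My latest release is at 4 hours, however. From 2 to 4 hours, this strain and method are expected to give roughly the permanent volume, and I'm extrapolating no further. The ordinary reading holds. I'll run the three groups as planned and, if they agree, report no net saving of tissue at 24 hours for either release time.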